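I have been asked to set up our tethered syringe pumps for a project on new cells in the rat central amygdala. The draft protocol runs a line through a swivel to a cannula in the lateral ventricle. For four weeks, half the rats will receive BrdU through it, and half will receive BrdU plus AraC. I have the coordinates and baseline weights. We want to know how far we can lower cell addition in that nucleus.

Whatever pump drives them, these drugs enter the ventricle and act mainly on progenitors beside it, even over four weeks. My target is lateral, so even controls could be nearly blank. I will inject BrdU intraperitoneally in both groups instead. That only fixes labeling, so I will first compare AraC with vehicle in the amygdala and a periventricular region, calculating 1 − (mean AraC count ÷ mean vehicle count). If only periventricular counts fall, I need another route, separately validated. Evidence on reach is only qualitative, so this check decides.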